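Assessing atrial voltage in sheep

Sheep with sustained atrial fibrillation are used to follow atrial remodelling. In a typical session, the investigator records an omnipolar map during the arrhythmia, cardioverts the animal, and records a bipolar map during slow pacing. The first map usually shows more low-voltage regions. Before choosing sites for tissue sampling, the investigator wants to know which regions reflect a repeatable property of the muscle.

Slow pacing cannot settle this alone, because some muscle loses voltage only when driven quickly. Add a bipolar map near the fibrillation rate, with 1:1 capture and the same catheter, settings and pacing site. Regions that stay low during slow pacing are fixed, those low only during fast pacing are functional, and those normal at both rates are unconfirmed. Count the first two classes as reproduced.

In humans, expect most regions missing at 600 ms to return at 250 ms. Transfer to sheep is uncertain, so establish suitable intervals and count how many return.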